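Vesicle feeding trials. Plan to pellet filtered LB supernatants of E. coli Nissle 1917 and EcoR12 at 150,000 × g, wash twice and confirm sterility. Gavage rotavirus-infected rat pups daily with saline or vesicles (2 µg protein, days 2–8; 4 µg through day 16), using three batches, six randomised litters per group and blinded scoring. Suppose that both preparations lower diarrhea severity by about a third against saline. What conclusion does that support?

E. coli releases outer membrane vesicles carrying lipopolysaccharide, membrane proteins and periplasmic cargo. Filtration removes the cells, spinning at 150,000 × g collects the vesicles, and two washes remove most soluble medium components. With sterility confirmed, the pups receive a vesicle-enriched preparation that cannot colonise the gut. Protein content is a practical way to dose it, although the number of vesicles per microgram can vary between strains.

That raises the question of whether equal protein means unequal vesicle doses. It would matter if one preparation outperformed the other and I attributed the gap to strain-specific cargo, or if I claimed equal potency per particle. Here, each preparation is compared with saline and both work, so there is no strain difference for a dosing mismatch to explain. Even if one contained twice as many particles, each would still have reduced diarrhea at the stated protein dose. Particle counts are not needed for that conclusion.

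The design supports the comparison. Three batches guard against a peculiar preparation, randomisation spreads maternal and litter effects across groups, and blinding protects a subjective score. The analysis should use litter as the experimental unit, giving six replicates per group, and report each reduction with its confidence interval.

Assuming the reductions stand clear of litter-to-litter variation, the result supports the conclusion that oral vesicle preparations from both Nissle 1917 and EcoR12 lessen rotavirus diarrhea in suckling rats by about a third on this schedule. Live bacteria are not required, and the benefit is not unique to the probiotic strain, since the commensal preparation provides it too. Similar average effects do not establish exact equivalence or a shared mechanism, but they give no reason to prefer either strain for reducing diarrhea severity at these doses.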